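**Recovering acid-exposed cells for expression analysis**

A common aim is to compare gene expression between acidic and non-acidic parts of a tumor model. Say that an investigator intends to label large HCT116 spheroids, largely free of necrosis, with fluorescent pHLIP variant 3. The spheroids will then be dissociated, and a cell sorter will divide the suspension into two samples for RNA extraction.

Collecting every fluorescent cell contaminates the acidic sample with rim cells. Labeling in these spheroids is moderate and nonspecific at the rim, low at 50-100 µm, and much brighter in the core.

Incubate intact spheroids for 24 hours with 2 µM each of Alexa 568 pHLIP and Alexa 594 K-pHLIP, a non-inserting control that marks the rim. First confirm, in sections with a fixable dead-cell stain, that only pHLIP labels a viable core. Then dissociate with Accutase, compensate for spectral overlap, and collect pHLIP-positive, K-pHLIP-negative cells, using pHLIP-negative cells for comparison.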